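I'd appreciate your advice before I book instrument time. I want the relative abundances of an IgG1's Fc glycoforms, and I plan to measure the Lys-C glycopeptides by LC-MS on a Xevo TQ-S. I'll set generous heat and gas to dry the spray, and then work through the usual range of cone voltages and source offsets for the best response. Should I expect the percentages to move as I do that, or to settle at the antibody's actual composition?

A quick run could give you too little of the large glycoforms, particularly the sialylated ones, and too much of the small ones, while looking perfectly stable. Expect the percentages to move very little as you tune cone voltage and offset for sensitivity. This glycopeptide can break down in the TQ-S source, and that tuning doesn't significantly change how much. Breakdown does decline with lower desolvation temperature and gas flow, which you plan to set generously, and less steeply with lower capillary voltage.

I would spend the booking like this.

1. Pick a sialylated parent. Make sure that the native form with one less sialic acid elutes apart from it, or inject a pure standard.
2. Within the parent's elution window, measure its area, P, and that of the smaller form, D. The fragmented fraction is F = D/(D + P). Search the same window for other smaller glycoforms, which F won't register.
3. Adjust temperature, gas flow and capillary voltage together, aiming for minimal F with a strong parent signal. If you monitor the 4+ ion at 0.15 mL/min in 0.02% TFA, use 350–450 °C, 400 L/h and 3 kV. With the m/z 138 oxonium ion as your readout, you can expect negligible fragmentation and no sacrifice of sensitivity.
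4. If your LC conditions differ, precede that optimization with nine injections of one digest. Run three as planned, three with just cone and offset lowered, and three with just temperature, gas and capillary voltage lowered. Work on whichever group brings F down, or on both. An F that remains high throughout suggests native coelution or changes that were too small.
5. Provided that F is indifferent to cone voltage and offset, give them the values that produce the best response.

When F and the other losses are negligible, fix the settings and calculate each glycoform's share of the summed areas.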